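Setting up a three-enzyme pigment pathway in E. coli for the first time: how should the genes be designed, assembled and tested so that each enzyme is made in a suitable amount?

Build a small library and screen it, since the best ratio is hard to predict.

1. Codon-optimise the genes, remove any targeting peptides and minimise RNA structure around each start.
2. Design one inducible operon on a p15A plasmid, giving each gene weak, medium and strong ribosome-binding sites.
3. Assemble all 27 combinations by Golden Gate, removing internal enzyme sites first, and keep expression off while cloning.
4. Screen about 90 colonies plus empty-vector controls, inducing at OD 0.5 and growing at 30°C for 24 to 48 hours.
5. Measure extracted pigment and growth, then retest and sequence the best.

An intermediate accumulating on HPLC suggests the next enzyme is limiting. If everything is pale, check solubility and precursor supply. Separate promoters are better if one enzyme proves toxic.

For further tuning, you can randomise all three start codons to NNN, since codon strengths measured on reporters transfer poorly. Many variants may be inactive, so prescreen thousands of colonies by colour.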